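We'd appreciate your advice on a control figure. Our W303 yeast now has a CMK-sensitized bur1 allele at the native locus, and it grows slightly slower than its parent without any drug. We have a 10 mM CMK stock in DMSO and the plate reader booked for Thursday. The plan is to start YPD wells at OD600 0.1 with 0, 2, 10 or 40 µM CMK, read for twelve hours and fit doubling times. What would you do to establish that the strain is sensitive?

Build the figure around a dilution series on CMK agar. Even your highest dose may fail to arrest a perfectly good Bur1 strain in wells. The kinase shuts down quickly, but its substrates regain some phosphorylation in 60–90 minutes, about one generation, so your fits would largely describe cells that are recovering. A plate with just 10 µM can stop growth for days, perhaps because so few cells draw on so much drug.

First, mix your stock 1:1,000 into YPD agar that has cooled enough to pour. Prepare matching plates with 0.1% DMSO.

Second, set the mutant and its W303 parent to the same OD600 and dilute each in threefold steps. Spot them in adjacent rows on both kinds of plate. The final spots should be sparse enough to yield individual colonies.

Third, grow them at 30°C, imaging each day until the controls show well-formed colonies. Allow two or three days.

Fourth, score colony size and the most dilute spot that grows. Your mutant is already a little slow, as can happen when sensitizing mutations compromise the kinase, so measure the drug effect against its own DMSO growth. Success means that it grows on DMSO and hardly at all on CMK, as expected for losing an essential gene, with the parent growing equally on each. Resolve an intermediate result with plates at several CMK concentrations.

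Fifth, add an immunoblot panel. Collect log-phase cells just before adding 20 µM CMK and at 15, 30, 60 and 90 minutes. The 15-minute lane tests inhibition, and the rest show how long it lasts. Choose Rpb1 linker phosphorylation over serine 2 of the C-terminal repeats for specificity. Should later work require hours in liquid, try another dose every 20–30 minutes, give the parent the same schedule, and blot to see that it holds.

Other groups have had mixed outcomes, and the observations on liquid growth and repeat dosing are qualitative. Use Thursday's booking to compare wells with agar yourselves, including some very dilute wells, which might respond better.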